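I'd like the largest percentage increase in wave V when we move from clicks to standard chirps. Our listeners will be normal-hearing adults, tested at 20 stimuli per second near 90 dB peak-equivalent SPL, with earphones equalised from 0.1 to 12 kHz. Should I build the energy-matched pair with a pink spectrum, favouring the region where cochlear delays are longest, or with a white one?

Poor bass reproduction would be most people's first concern, but your equalisation covers that.

What I notice is that you would boost an input for its effect on one target, when it also reaches another. If that second target responds best to simultaneous inputs, staggering them can cost more as the stray input grows.

Your intended target is the apex, and the second is the base, which loud low frequencies also stimulate. Reasoning from delays alone would lead you to the smaller benefit.

Choose white. At your level a chirp cuts basal contributions as well as aligning them, probably because on- and off-frequency responses no longer coincide. Pink makes the cut deeper, while apical gain happens to stay near 40% with either spectrum, so even wave V gains less. Keep click and chirp identical in magnitude spectrum and energy, and use the standard delay of 4.54 × f^(−0.436) ms, with f in kHz.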